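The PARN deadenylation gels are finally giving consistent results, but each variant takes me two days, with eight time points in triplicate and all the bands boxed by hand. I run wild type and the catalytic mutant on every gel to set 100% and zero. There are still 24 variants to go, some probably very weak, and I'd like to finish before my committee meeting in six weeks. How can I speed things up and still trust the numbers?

Screen everything first and save full time courses for the few that matter, since your current design needs 48 working days.

1. Spend two weeks screening at three widely spaced times, in duplicate on separate days, using a multichannel pipette and several variants per gel. Keep both controls on each.
2. Replace boxes with whole-lane profiles, and calculate rates from intensity-weighted mean tail length. Validate this and the reduced sampling on your existing gels first.
3. Retest weak variants with tenfold more enzyme or longer incubations. Treat the catalytic mutant identically and add a no-enzyme lane as zero, because residual or contaminating activity in the mutant could hide weak variants. Report undetectable rates as upper limits.
4. Run full triplicates on about five key variants, leaving week six free.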